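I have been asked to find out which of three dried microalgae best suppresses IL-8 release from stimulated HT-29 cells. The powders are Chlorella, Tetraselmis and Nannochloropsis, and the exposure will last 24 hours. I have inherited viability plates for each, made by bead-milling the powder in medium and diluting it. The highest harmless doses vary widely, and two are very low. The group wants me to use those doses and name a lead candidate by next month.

My IL-8 ranking will depend on those doses, so what set them? Dried algae carry residues of their growth medium, even freshwater Chlorella. Milling dissolved those residues into the lysates, where neither spinning nor filtering will remove them. I could call an alga inactive simply because its residue kept me from adding enough.

I need to wash the cells before breaking them. Tolerance might rise a little or by orders of magnitude, so I cannot rescale the old limits. For every powder, I will do the following.

1. I will gently suspend 0.5 g in 5 mL of isotonic culture medium, keeping the algae whole.
2. I will pellet them at the lowest effective speed, repeat with fresh medium and save both supernatants.
3. I will restore the volume to 5 mL, bead-homogenise at 4°C and confirm breakage under the microscope.
4. I will clear beads and coarse debris at 200 × g for 10 minutes, since harder spins could cost me lipophilic compounds, and freeze aliquots at −70°C.
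5. I will titrate washed and unwashed extracts together, tenfold from 1% to 0.0001% w/v, then more finely near the limit. My stock counts as 10%, based on starting powder.
6. I will dose the IL-8 assay at half each washed limit and confirm viability.

The titration must run the full 24 hours, because support for washing rests on coarse visual assessments of short exposures.

Could I just be weakening the extracts? Dried cells can leak, so I will compare protein and pigment in washes and extracts. I will also test the washes at powder-equivalent doses, and wash again if the second is toxic. Salts are only the suspected cause, and I might be removing algal compounds too. Since a soluble one could suppress IL-8, the washes belong in that assay as well, at doses the cells tolerate.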